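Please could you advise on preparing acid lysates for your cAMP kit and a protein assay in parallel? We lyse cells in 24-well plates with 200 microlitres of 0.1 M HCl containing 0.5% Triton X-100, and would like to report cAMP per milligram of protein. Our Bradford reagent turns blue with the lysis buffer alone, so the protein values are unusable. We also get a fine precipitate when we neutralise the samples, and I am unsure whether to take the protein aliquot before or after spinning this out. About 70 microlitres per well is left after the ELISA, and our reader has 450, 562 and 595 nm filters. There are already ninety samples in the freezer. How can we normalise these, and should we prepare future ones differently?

Use a BCA assay, read at 562 nm. Triton is what turns your Bradford reagent blue, and BCA tolerates 0.5% comfortably. Take the protein aliquot before neutralising or spinning out the precipitate, which probably contains protein.

For the frozen samples:

1. Try a few spare lysates first, checking that a twofold dilution gives half the reading.
2. Thaw and mix thoroughly. Samples that are still acidic can go straight into the assay, since the working reagent buffers this much acid. For neutralised, cloudy samples, add one tenth volume of 10% SDS and warm at 37°C until clear, first reserving any needed for a repeat ELISA.
3. Prepare BSA standards from 25 to 1,000 µg/mL and a blank in the same buffer, with matching neutraliser and SDS.
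4. Mix 25 µL of sample with 200 µL of working reagent, in duplicate, which uses 50 of your 70 µL. Incubate for 30 minutes at 37°C, or up to two hours if the colour is weak, with standards on every plate.
5. Divide cAMP in pmol/mL by protein in mg/mL to give pmol/mg, correcting each for its own dilutions, including neutralisation.

If the precipitate has already been discarded, the supernatant will underestimate protein, possibly unevenly. In that case, report cAMP per well, provided seeding and cell survival were comparable, or estimate protein from a matched repeat plate and state that you did so.

For future plates, keep the same lysis buffer, but rinse the cells quickly with PBS first, because serum protein inflates the result. This also matters for your frozen samples if they were not rinsed. Lyse for 10 to 20 minutes, scrape and mix, then set aside 60 µL for BCA. Spin the remainder and use the supernatant for the ELISA, neutralising as the protocol directs just before assay. If acid extraction gives low or erratic protein recovery, dissolve parallel wells in 0.1 M NaOH with 1% SDS and normalise to those instead.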